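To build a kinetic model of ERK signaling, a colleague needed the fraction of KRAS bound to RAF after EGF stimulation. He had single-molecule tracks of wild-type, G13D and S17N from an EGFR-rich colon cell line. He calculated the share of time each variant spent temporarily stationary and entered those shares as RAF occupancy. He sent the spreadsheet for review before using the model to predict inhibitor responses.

Treating stationary time as effector occupancy is the usual shortcut, but it credits RAF with stops caused by every slow partner. After EGF, the upstream activator SOS1 can be trapped about twice as much as BRAF. S17N clings to SOS1 and binds effectors poorly, so it may outrank both G13D and wild-type. His model would then give the strongest output to an inactive protein.

He should track SOS1 and BRAF at the same times after EGF and use the rough relation T = p(free)f(free) + p(SOS1)f(SOS1) + p(RAF)f(RAF). Here T is overall trapping, the p values are shares of time that sum to one, and each f is that state's trapped fraction. Even RAF-bound KRAS moves much of the time.

One value of T cannot determine both bound shares. He needs GTP pull-downs and two-color imaging with each partner to constrain them, and receptor-inhibited wild-type to approximate the free state.

Laboratories have not all found the same pattern, so he should check whether SOS1 depletion lowers S17N trapping in this line before predicting drug responses.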